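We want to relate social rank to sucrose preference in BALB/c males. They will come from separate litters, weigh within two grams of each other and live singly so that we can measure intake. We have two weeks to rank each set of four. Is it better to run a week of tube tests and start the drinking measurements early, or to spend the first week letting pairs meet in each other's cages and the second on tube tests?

A heavy mouse simply shoving out a light one is unlikely with weights so close.

What separates your options is whether a relationship has a chance to form before you measure it. A short, forced contest always returns a winner, even between animals that have settled nothing. In C57BL/6J males, isolated strangers meeting only in the tube can keep reversing outcomes over a week, probably because they lack territorial experience of one another. If yours do likewise, you could wrongly conclude that preference is unrelated to rank. Findings vary among laboratories, and for BALB/c this is only a suspicion.

I would take the second route. Have each pair meet once in each home cage, for 30 to 60 minutes under dim red light, stopping any injurious fight. Time fleeing, avoidance, curling up and upright fending. In C57BL/6J, the male with the larger share of this behavior tends to rank lower, whereas attacks are uninformative, so see whether that carries over.

Follow with seven days of tube tests, two round robins a day, and require four with unchanged ranks. Keep some time-matched sets on tube tests alone. If the visits matter in your strain, those sets should reverse more often.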